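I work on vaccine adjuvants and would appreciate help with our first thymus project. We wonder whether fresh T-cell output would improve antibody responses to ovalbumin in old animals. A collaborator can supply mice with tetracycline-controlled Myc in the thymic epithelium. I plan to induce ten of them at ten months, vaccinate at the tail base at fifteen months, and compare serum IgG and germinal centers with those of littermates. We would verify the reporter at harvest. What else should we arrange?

Arrange to sort the mice by thymic ultrasound before you vaccinate. Only about one induced mouse in three is likely to regrow its thymus, and the others will pass your reporter check just as convincingly. Treating them all as regenerated would hide around two thirds of any gain.

Start by enlarging the order. Divide the responders you want by 0.35, which makes about 29 transgenics for ten. Ordering 38 gives a 90% chance of reaching ten at that rate. Add animals for deaths and calibration. Two weeks of doxycycline and your five-month wait are suitable, and the littermates need the drug too.

Next, establish the scan. Anesthetize each mouse, remove the chest hair and lay it on its back. Take transverse images over the top third of the chest at roughly 40 MHz and a depth of 6–8 mm. You will see only the upper thymus, so the volume needs calibrating. Image unvaccinated young, old and induced mice, count their thymic cells, and fit cell number against volume. A reasonable boundary is the volume predicting 1.5 times the average count of old controls. Try it on additional mice before relying on it.

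Shortly before vaccination, image the whole cohort and write down four groups: transgenics above the boundary, transgenics below it, old littermates and young mice. Test the first against the second and third. The second shows what the transgene does without regrowth and should match the littermates. Since you cannot randomize who regrows, compare initial health, and publish the responding fraction and overall genotype comparison as well.

Check naive T-cell numbers before settling on the tail base. It drains to inguinal nodes, which may recover very little, whereas the spleen recovers partly.

The evidence behind the response rate is slim, so let your first scans revise it. Better antibody responses have been shown only with lifelong Myc expression, so your question remains open even for responders.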